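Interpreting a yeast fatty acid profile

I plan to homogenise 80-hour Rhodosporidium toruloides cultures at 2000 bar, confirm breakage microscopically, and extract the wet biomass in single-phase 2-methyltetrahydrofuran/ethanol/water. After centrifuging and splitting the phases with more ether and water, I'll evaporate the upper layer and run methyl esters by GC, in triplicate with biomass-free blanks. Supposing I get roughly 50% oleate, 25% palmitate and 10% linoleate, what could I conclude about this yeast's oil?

Because you are measuring proportions among fatty acids, incomplete recovery matters only if it favours some chains over others. With breakage confirmed and a single-phase extraction, there is little reason for that. Triacylglycerols containing palmitate, oleate and linoleate will all move overwhelmingly into the ether layer, and any sugars or peptides that follow them will not appear as fatty acid methyl esters.

Membrane lipids will contribute alongside storage oil, and they may be richer in linoleate. However, if your 80-hour cells have accumulated oil, triacylglycerol should dominate. As a rough illustration, if membranes supplied a tenth of the fatty acids and contained 30% linoleate, your overall 10% would correspond to about 8% in the storage oil. That would not change how you describe it.

Lipases released from wet cells could also produce some free fatty acids or ethyl esters. Neither reaction alters the chains, and ethyl esters are converted in excess methanol. Free acids would be missed by a purely base-catalysed method, but hydrolysis would have to be both extensive and selective to reshape the profile. That is unlikely with prompt extraction, and acid-catalysed methylation captures them anyway.

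You could reasonably conclude that, under these culture conditions and at this harvest time, the yeast makes an oleate-rich oil with substantial palmitate and modest linoleate, as expected for R. toruloides. Those three account for about 85% of the measured fatty acids, with stearate and some linolenate probably making up much of the rest. The composition is broadly that of a vegetable oil, lying between palm and olive oil in oleate and palmitate content, and makes it a plausible biodiesel or oleochemical feedstock. Report it as the fatty acid composition of the extracted lipid. Stating how much oil the cells contain would additionally need an internal standard and the biomass dry weight.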